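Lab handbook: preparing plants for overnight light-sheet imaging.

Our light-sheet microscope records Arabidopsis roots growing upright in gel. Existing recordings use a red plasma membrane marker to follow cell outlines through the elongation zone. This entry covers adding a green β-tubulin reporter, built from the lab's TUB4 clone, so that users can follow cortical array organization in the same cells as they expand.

1. **Start by introducing T166A into TUB4.** Count from the tubulin initiator methionine. This step matters most, because wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, and optical sectioning cannot reveal filaments that the reporter has not entered. Alanine at position 166 strongly promotes incorporation, possibly by preventing phosphorylation. T166D, S314D and T366D do not provide this benefit.

2. **Fuse GFP to the N-terminus of the full-length coding sequence.** A cDNA in a standard vector is adequate, as no special linker or introns are needed.

3. **Use about 1.5 kb of the native TUB4 promoter.** It is tempting to choose 35S to allow lower laser power, but 35S-driven GFP-TUB4 compromises seedling growth and survival.

4. **Screen elongation-zone cells in about ten independent lines.** Keep those with clear filaments and faint cytosol. Leaf labelling does not predict root labelling. A wild-type fusion makes a useful comparison, although screening more of those lines is unlikely to yield a root marker.

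5. **Measure labelling before booking a long run.** Draw a transect across the cell and calculate crossings divided by transect length. Brightness alone misleads because unincorporated protein also fluoresces.

6. **Verify the filaments.** Check that intensity peaks align with an independent microtubule label. Where the signal is diffuse, use antibody staining to separate poor incorporation from an absence of microtubules.

7. **Test growth in the imaging mount.** Compare elongation, skewing and cell-file twisting with identically mounted untransformed seedlings. Microtubule markers can cause helical growth, and normal growth of native-promoter T166A lines has been described only qualitatively.

8. **Record the limits on the seed stock sheet.** Users measuring catastrophe or shrinkage must first compare with another marker, since normal dynamics are unconfirmed. Those studying NEK6 or tubulin phosphorylation also need another reporter, because this one lacks a candidate regulatory site.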